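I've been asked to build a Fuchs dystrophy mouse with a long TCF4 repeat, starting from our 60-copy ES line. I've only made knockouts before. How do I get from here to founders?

I'd lengthen the CTG repeat in your ES line by cutting beside it with wild-type Cas9, then make chimeras as you would for a knockout. Repair of the break occasionally adds repeats, whereas a nick may give no gains at TCF4. Allow about a year to germline transmission, and agree on a target length first, since a few hundred copies is more realistic than thousands.

- Confirm the starting line's repeat size, flanking sequence and karyotype.
- Test three or four guides about 15 bp from the tract, covering both sides. Electroporate each separately with Cas9 protein. Results vary between labs, so include D10A nickase in this pilot before scaling up.
- Screen about 96 colonies per guide by PCR across the repeat with betaine, expecting a few expansions at best. Use repeat-primed PCR on blanks, which may hide expansions or reflect a deleted primer site.
- Bank the longest clones and repeat, first resequencing the guide site, since cutting usually leaves an indel. Gains from 60 copies may be small, so plan on several rounds.
- Confirm size by Southern blot or long reads, and check the flanks for deletions and Tcf4 expression.
- Inject two or three clones that are at least 70% euploid into blastocysts, then breed the best male chimeras.

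If two rounds yield nothing, retarget with a long repeat donor grown in a stabilising strain at 30°C.

Size the repeat in every F1 carrier, because it can shift on transmission. Take a cut but unexpanded 60-copy clone through as a comparator too, and look for RNA foci in corneal endothelium early, as guttae may appear late or never.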